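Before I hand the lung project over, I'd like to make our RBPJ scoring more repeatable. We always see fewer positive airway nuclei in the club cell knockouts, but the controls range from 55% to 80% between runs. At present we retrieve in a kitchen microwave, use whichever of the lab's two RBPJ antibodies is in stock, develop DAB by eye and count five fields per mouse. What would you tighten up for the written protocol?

I'd fix the antibody and retrieval first, since those probably account for most of the drift, then standardize development and counting.

- Choose the antibody that best separates control from knockout club cells, preferably one for total RBPJ, such as D10A4. If either of yours is rat clone T6709, it may track Notch activation and miss control nuclei with little signaling. That may not hold in airway, so compare it with D10A4 on adjacent sections. Titrate your choice once, record the clone, lot and dilution, and compare new lots side by side.
- Replace the microwave with a pressure cooker or water bath. Start with your current buffer for 20 minutes at 95 to 98°C, then cool for 20 minutes, keeping volume and slide number constant.
- Set one DAB time on control tissue, short of saturation, and fix the hematoxylin time too.
- Include freshly cut sections from reference control and knockout blocks in every run, and mix genotypes within batches.
- Sample airways systematically within a defined size class, counting roughly 500 epithelial nuclei across at least five airways. Score blind with saved QuPath settings and report one value per mouse.

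Specify fixation time and section thickness as well. Have your successor stain the reference blocks in three separate runs, which tests the instructions and gives a provisional acceptance range. If variation persists between mice, costain for SCGB1A1 and FOXJ1, because losing RBPJ can shift club cells toward a ciliated fate and change what you're counting.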